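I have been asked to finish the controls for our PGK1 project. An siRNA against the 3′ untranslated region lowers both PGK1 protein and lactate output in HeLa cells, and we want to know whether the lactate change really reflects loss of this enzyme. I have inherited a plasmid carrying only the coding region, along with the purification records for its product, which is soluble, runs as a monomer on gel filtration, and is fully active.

Rescue data come from removing a protein and supplying a replacement, so they depend on that replacement working. When it needs a partner to stay soluble or active, adding it alone can fail even though the knockdown is specific, and I would co-express the partner. PGK1, however, is soluble and active as a monomer, so there is no second subunit to supply. I will run the ordinary comparison of control siRNA, knockdown plus empty vector, and knockdown plus PGK1, confirming expression by blot. Restored lactate output will support specificity.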